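Two nucleotides separate certain RNA cuts from their sequencing peaks in Bacillus lacking RNase J1. The method captures only monophosphate ends, so it misses the original hydroxyl end and records a trimmed one nearby. A selective detector can thus overlook its intended target while giving a persuasive signal next door.

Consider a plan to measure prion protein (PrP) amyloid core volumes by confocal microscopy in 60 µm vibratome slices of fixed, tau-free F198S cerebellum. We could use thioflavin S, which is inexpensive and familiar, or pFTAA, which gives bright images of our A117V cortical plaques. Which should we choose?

The case for pFTAA rests on a different variant, and a binding site present in one form may be missing from the next. The F198S core could be as invisible as the hydroxyl end, losing volume to the measurement while nearby fluorescence is taken for it.

In ordinary sections of this tissue, pFTAA can leave authentic cores nonfluorescent and outline a rim instead. Unlike the shifted RNA peak, that signal probably comes from another molecule, amyloid-β (Aβ), so no fixed offset can correct it, and lacking tau is no protection. Suspect the same in thick slices.

Start with thioflavin S, and pilot it in this preparation, checking that it reaches cores at every depth. Confirm the cores with a mid-region PrP antibody. Because thioflavin S can merge core and rim, immunostain each donor for Aβ and exclude those rims before calculating volumes.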